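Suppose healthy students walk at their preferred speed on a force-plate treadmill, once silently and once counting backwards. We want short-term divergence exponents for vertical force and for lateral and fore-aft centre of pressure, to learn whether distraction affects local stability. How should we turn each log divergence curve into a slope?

Neighbouring trajectories separate, then saturate, so log distance climbs and flattens. A fitted slope therefore depends on where the bend falls: near 0.5–0.75 stride for vertical force, 1.5–2 strides laterally, and later fore-aft. Belt-position drift or unequal embedding delays might underlie these differences. It follows that one stride samples different phases of each curve. Fitting 10–90% of each maximum follows the individual rises, without necessarily improving reliability. Plot pilot curves first; unless one window gives steady slopes within every rise, test distraction with both the 10–90% and conventional fits.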